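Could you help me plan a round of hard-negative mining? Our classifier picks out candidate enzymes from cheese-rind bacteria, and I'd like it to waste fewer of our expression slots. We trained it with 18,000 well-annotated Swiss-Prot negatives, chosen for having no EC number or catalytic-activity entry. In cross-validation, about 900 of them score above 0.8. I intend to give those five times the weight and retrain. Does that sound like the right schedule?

Those 900 may include many real enzymes, and upweighting them would teach the model to reject what you want. Empty EC and activity fields don't establish that a protein is noncatalytic.

First, with scores hidden, grade all 18,000 from names, families, GO terms and cautions as enzyme, likely enzyme, uncertain or supported nonenzyme. Watch for pseudoenzymes, inhibitors and noncatalytic subunits. Then compare flagged fractions across grades, since enrichment in the enzyme grades suggests mislabeling. Upweight only proteins with a recognized noncatalytic role and no catalytic evidence. Tune the weight on held-out nonenzymes, with and without uncertain proteins.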